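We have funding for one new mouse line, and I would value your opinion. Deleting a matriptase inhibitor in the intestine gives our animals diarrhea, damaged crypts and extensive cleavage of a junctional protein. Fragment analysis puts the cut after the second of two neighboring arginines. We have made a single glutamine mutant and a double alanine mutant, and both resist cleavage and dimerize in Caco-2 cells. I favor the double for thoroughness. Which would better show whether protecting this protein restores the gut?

Spend the money on the glutamine mutant, provided that it changes the second arginine, the one you mapped. That substitution removes the charge matriptase recognizes while roughly preserving size, and it may stop nearly all the excess cutting. The double mutant then has little left to gain, and it risks behaving like a null. With a junctional protein, that could mean a damaged gut whether your hypothesis is right or wrong.

Treat the Caco-2 work as a screen that neither construct failed. Dimerization does not show that either will support a living intestine, and neither would normal abundance or junctional staining.

Once you have the line, measure protection in the inhibitor-deficient gut, where cutting missed in culture can show up. Run healthy, diseased and knock-in diseased samples together, and let r be each lane's cleaved-to-intact ratio. The fraction of excess cleavage removed is (r_disease − r_knockin) / (r_disease − r_healthy). Touch the first arginine only if considerable cleavage survives.

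Next, examine homozygotes with the inhibitor intact alongside wild-type mice, mice lacking the junctional protein and mice lacking intestinal matriptase. Record survival, crypt histology and permeability to fluorescent dextran. A match to the substrate knockout makes the line unsuitable for your question. A match to the matriptase knockout suggests that the gut needs some normal processing.

Use that time course to choose when to score rescue. You want an age at which inhibitor-deficient mice are already ill and mice carrying only the knock-in still look normal.

Should the disease persist, remove matriptase from the knock-in disease animals. If they improve while substrate cleavage stays the same, suspect another action of matriptase. Also quantify total substrate, which could be lost by a route other than cutting.

The precedent here is a single protein, and it is unclear whether a double change harms structure or blocks necessary cleavage too completely. Keep all the controls even with glutamine.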